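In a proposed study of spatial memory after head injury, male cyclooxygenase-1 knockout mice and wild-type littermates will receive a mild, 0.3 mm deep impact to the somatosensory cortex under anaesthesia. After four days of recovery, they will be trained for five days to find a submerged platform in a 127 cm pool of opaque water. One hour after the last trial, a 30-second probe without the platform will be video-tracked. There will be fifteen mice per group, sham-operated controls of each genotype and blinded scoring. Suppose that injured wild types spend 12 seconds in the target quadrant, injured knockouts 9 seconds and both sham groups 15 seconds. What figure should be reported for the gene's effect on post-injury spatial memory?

Let's imagine we reported a memory effect and were wrong. What could the controls have missed? Matching shams show that the knockout alone leaves performance intact, but they cannot reveal a swimming problem that appears only when knockout and injury are combined.

How bad would that problem have to be? Quadrant time depends much less on speed than escape latency does, because a slow mouse that remembers the location still stays near it. At roughly 20 cm per second, reaching the target quadrant takes about three seconds. Losing three seconds of target time through late arrival alone would require roughly seven more seconds of travel, or swimming at about a third of normal speed. That is unlikely nine days after such a mild impact, and the existing tracks would reveal it, along with any floating or wall-hugging.

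We might also suspect extra bleeding, since platelets depend on cyclooxygenase-1. If that worsens the injury, however, it is one route by which the deletion affects memory, so it would change our explanation while leaving the estimate intact.

We should report that injury costs wild types three seconds and knockouts six, giving a genotype-by-injury effect of three fewer seconds in the target quadrant, or 10 percentage points of the probe, with its confidence interval. Injured knockouts spend 30% of their time there against 40% for injured wild types, with chance at 25%. With swim speeds reported alongside, the reasonable reading is that losing the gene worsens post-injury spatial memory performance.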